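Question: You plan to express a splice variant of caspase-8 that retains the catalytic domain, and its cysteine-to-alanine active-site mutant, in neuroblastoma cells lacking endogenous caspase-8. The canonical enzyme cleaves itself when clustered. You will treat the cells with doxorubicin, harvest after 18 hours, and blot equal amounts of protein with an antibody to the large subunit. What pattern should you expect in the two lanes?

Model answer: The cells' own caspase-8 cannot muddy the comparison, because they have none.

The important feature is that the experiment disables a molecule as an agent while leaving it available as a target. In any such design, the change removes the molecule's own contribution, and whatever its surroundings do to it continues. The size of the contrast depends on the balance between the two, which cannot be read off from a related form under other conditions.

Here the variant may cleave itself faster or slower than canonical caspase-8, and drug-stressed cells may activate other proteases that cut both constructs. Predicting a fragmented wild type and an untouched mutant therefore risks exaggerating the difference, and fragments in the mutant could be mistaken for residual activity.

An active-site mutation abolishes only the cleavage that the protease performs. In melanoma cells, for example, an 84 kDa calpain-3 splice variant and its mutant both retain substantial full-length protein and show similar fragments, probably from other enzymes, though essentially only the wild type is harmful. For the untested caspase variant, draw two outcomes: a largely intact mutant if self-cleavage dominates, and similar lanes if other proteases do. To choose between them, run empty vector alongside, collect attached and floating cells separately, and compare fragment signal divided by total fragment and full-length signal. A partial fall in the mutant would suggest that both routes contribute.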